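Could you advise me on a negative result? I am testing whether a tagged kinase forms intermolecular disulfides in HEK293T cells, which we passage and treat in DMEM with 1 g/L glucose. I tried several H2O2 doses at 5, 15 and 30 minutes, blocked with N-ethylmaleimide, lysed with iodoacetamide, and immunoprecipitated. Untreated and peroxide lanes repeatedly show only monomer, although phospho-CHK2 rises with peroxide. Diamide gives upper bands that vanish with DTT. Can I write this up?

Yes, you can report that an H2O2 bolus produced no detectable intermolecular disulfides under these conditions. A negative like this can mislead when cells have been grown in high-glucose medium, which can hide peroxide-induced p53 complexes, probably by supporting their rapid reduction. Your cells are already grown and treated at 1 g/L, so that concern does not apply and your culture routine can stay as it is.

Your controls support the ordinary reading. Phospho-CHK2 indicates that peroxide reached the cells, the diamide bands show that your preparation preserves and detects kinase complexes, and your early harvests make a missed transient less likely.

For the figure, show untreated, peroxide and diamide samples with and without DTT, together with the CHK2 blot. Include an exposure long enough to reveal minor bands. State the medium, doses, times and blocking conditions, and note that the kinase was tagged. Keep the claim to bolus treatment and to links between molecules, since this assay does not exclude other cysteine modifications or a response to sustained peroxide.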